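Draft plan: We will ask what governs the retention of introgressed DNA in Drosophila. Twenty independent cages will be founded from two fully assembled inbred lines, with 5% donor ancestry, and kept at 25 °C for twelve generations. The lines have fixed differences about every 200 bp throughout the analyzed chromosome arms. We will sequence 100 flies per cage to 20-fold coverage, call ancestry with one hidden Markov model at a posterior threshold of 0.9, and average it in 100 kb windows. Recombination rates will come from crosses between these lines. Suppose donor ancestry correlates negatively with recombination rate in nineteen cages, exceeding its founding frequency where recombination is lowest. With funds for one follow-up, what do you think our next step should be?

Donor ancestry is highest where recombination is lowest, and there it has risen above the founding 5%. Selection against donor alleles would ordinarily remove long linked blocks from those regions and give the opposite correlation. The rise suggests that something favors donor blocks.

Drift is a poor explanation, since it would not give the same direction in nineteen of twenty independent cages. Neighboring windows are correlated, but the cages supply the replication. The recombination map comes from these very lines, so a mismatched map is also unlikely.

The ancestry caller could in principle miss short tracts where recombination is high. After only twelve generations, however, tracts should typically span megabases, with thousands of diagnostic sites read at good depth. Missing tracts would not explain an excess above the founding frequency either. With both parents assembled, I would not spend the follow-up on another caller or deeper sequencing.

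The important detail is that both founders are inbred. Each probably carries its own recessive deleterious alleles. A rare donor block occurs mostly in heterozygotes, where it masks the recipient's defects while its own remain hidden. Low recombination keeps many such benefits together, so donor ancestry could rise there without being intrinsically better. Alternatively, donor blocks may simply be fitter, because the recipient carries more load or is less suited to the cages. Both explanations predict the present result.

They separate when the starting proportions are reversed. Masking should favor whichever ancestry is rare, so recipient blocks would now rise in the same regions. A directional donor advantage should instead push those recipient blocks below their starting frequency. Merely extending the existing cages could take many generations to reveal a plateau.

I would spend the funds on reciprocal cages founded with 5% recipient ancestry, keeping the replication, temperature, duration and analysis unchanged. My one precaution would be to designate the enriched regions beforehand as the test set. I am confident that this is the most informative next step, and moderately expect masking to prevail.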